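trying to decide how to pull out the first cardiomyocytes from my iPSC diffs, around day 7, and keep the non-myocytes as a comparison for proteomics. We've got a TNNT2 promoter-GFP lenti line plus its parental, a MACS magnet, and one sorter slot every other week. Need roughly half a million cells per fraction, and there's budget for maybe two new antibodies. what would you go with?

I'd fix the parental line, stain for cardiac troponin T and sort on that. At day 7, promoter-driven GFP may lag behind the protein, and lentiviral reporters often silence, so your GFP-negative fraction could contain many myocytes. Your line may be fine, but before relying on it, stain a day 7 sample for cTnT and check that green cells are positive and dark cells negative. Fixing also lets you bank differentiations for your sorter slot.

Buy a directly conjugated cTnT antibody in a colour distinct from GFP. Dissociate, add a fixable viability dye, fix in 1 to 2% formaldehyde for 15 minutes, and permeabilise with saponin. Set gates using undifferentiated cells and an isotype control, leaving a gap between fractions. At 20% positive, start with about 10 million cells per replicate to allow for losses, and collect at least three independent differentiations.

Agree the preparation with your proteomics facility first, because it needs heated SDS extraction to reverse crosslinks. Pilot one sample, and wash out BSA thoroughly before lysis.

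If you need live or unfixed cells, spend the second antibody on SIRPA-PE and sort that, checking both fractions for cTnT because separation can be modest this early. VCAM1 is more dependable a few days later. MACS with anti-PE beads frees you from the booking, but I'd reserve it for later stages, since dim myocytes escape into the flow-through.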